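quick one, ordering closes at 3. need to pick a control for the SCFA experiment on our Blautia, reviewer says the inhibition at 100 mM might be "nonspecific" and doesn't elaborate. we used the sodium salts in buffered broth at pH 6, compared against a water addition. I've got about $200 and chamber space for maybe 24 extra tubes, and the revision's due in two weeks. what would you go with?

Go with an NaCl control matched to the sodium you added, so 100 mM for a 100 mM SCFA salt. "Nonspecific" most likely means sodium or osmotic stress, which your water addition doesn't cover. You probably have NaCl already, so you may not need to order anything.

Assuming you tested acetate, propionate and butyrate, I'd use the tubes this way, with three independent cultures per condition:

1. Use 15 tubes at pH 6 for water, NaCl and each of the three SCFAs. Repeating the SCFAs gives you a direct comparison within one run.

2. Use the other nine at pH 7 for water, NaCl and your most inhibitory SCFA. There is about tenfold less undissociated acid at pH 7 with the same added salt, so weaker inhibition supports a weak acid effect.

Check your buffer concentration too. Strong buffer, such as 100 mM phosphate, can be harmless alone yet exaggerate SCFA inhibition, which the NaCl control could miss. Whether it does in Blautia needs testing, so if yours is around 50 mM or more, use those nine tubes first for water and that SCFA at pH 6 with 0 and 10 mM buffer, adding three more if they fit. Move pH 7 to week two. If inhibition changes, report each buffer level with its final pH, since drift could also explain it.

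Make 1 M stocks, adjust the SCFAs to the assay pH, and add equal volumes throughout. Let everything go anoxic beforehand, since oxygen in a stock can itself inhibit Blautia. Keep your original inoculum and readout, record starting and final pH, and compare each treatment with the water control at its own pH and buffer level.

If NaCl looks like water and the SCFAs still inhibit, you've answered the likely objection. If NaCl inhibits partly, report the SCFA effect relative to NaCl. If it inhibits just as much, you can't separate the effect at 100 mM from salt stress, so use week two for 25 and 50 mM with matched NaCl.

If you want a backup in today's order, get sorbitol. At about 200 mM it matches the osmolarity without sodium, though some Blautia ferment it, so I'd use it only if NaCl inhibits.

The reviewer could also mean that any weak acid would do this. Differences among your SCFAs would help there, since their pKa values are similar. In the response, say explicitly that you took "nonspecific" to mean sodium or osmotic effects, and claim no more than inhibition beyond that of matched salt at your stated buffer concentration.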